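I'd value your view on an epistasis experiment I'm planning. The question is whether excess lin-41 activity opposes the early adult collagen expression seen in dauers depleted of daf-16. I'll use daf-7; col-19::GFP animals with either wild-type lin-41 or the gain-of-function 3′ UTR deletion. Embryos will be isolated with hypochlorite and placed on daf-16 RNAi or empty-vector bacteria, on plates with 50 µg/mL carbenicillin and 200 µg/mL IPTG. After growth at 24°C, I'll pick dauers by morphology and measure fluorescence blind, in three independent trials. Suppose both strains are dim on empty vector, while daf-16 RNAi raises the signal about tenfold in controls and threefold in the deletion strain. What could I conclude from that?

I first ask what the fluorescence represents. It reports col-19 promoter activity, plus some autofluorescence, mostly from the gut. If excess lin-41 did nothing, I would expect daf-16 RNAi to bring both strains to about the same brightness. Fold changes over a dim baseline can be unstable, but turning tenfold into threefold would need a baseline roughly three times higher in the deletion strain. With both dim, that seems unlikely, and the background-subtracted hypodermal intensities will show it directly.

Next I wonder whether the deletion strain simply responds less well to RNAi. It would need to retain enough DAF-16 to remove about three quarters of the induced signal. But the deletion frees lin-41 from repression through its own 3′ UTR and does not remove any part of the RNAi machinery. LIN-41 has links to microRNA regulation, but that gives me little reason to expect a large defect in feeding RNAi. Both strains receive the same induced bacteria from hatching, and the threefold rise shows that the mutant responds. Unequal knockdown is not strictly excluded, but it is the less likely explanation. Measuring daf-16 depletion, or repeating with a null allele, would settle it.

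I also consider whether I would just be comparing different stages, since col-19 normally comes on at adulthood. Picking dauers in the same daf-7 background largely deals with that, provided the same criteria include the imperfect dauers that daf-16 depletion produces.

I would conclude that excess lin-41 activity opposes, and partly suppresses, the premature col-19 reporter expression caused by daf-16 depletion. That fits lin-41 acting downstream of daf-16 or in parallel with it. It does not distinguish between those arrangements or show direct regulation, and the remaining threefold rise could reflect either insufficient extra LIN-41 or a second route.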